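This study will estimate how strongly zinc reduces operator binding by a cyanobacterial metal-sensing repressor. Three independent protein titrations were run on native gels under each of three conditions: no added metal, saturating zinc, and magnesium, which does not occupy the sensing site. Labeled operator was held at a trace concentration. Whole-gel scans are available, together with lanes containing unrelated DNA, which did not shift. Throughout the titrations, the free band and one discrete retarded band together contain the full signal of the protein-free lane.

The analysis will use conventional fraction-bound curves. Free probe gives a false picture of affinity when some DNA is caught in insoluble protein aggregates and the ligand keeps those aggregates from forming. That requires a share of the probe to be stuck in the wells or lost from the lane. Here the two bands contain all of it in every condition, so the gels can be analyzed directly, and no additional solubility experiments are planned.

1. We will integrate free probe F and complex C in each lane, using unsaturated scans and one background rule for all gels.

2. We will calculate the bound fraction as C/(C + F). Because this sum equals the input, normalizing within a lane conceals nothing.

3. We will fit each titration separately to bound fraction = P/(Kd + P), where P is protein concentration. Total protein can stand in for free protein when the probe concentration is well below Kd. If it is not, we will use the quadratic binding equation. We will inspect residuals for systematic departures from the model.

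4. For each replicate, we will divide Kd with zinc by Kd without added metal, and calculate the same ratio for magnesium. Ratios will be averaged on a logarithmic scale and reported with 95% confidence intervals. If binding in zinc is too weak to approach saturation, we will report a lower bound.

5. We will conclude that zinc weakens binding if its ratio exceeds one by clearly more than replicate uncertainty and also clearly exceeds the magnesium ratio. The extra free probe will then be interpreted as operator released from the complex.

Values will be reported as apparent dissociation constants for this buffer and gel system. The conclusion will concern this operator in vitro, since the gels do not measure transcription in cells.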